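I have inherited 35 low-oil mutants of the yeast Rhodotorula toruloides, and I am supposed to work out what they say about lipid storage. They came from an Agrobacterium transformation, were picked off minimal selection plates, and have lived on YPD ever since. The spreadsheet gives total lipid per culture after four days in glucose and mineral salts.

Have these ever grown alone on minimal medium? Bacteria and untransformed cells might have fed them during selection, although that mechanism is unproven. Any surviving auxotroph would yield almost no oil, so this screen would concentrate even rare ones. I will isolate bacteria-free single colonies, wash the cells, and spot equal numbers separately on rich and minimal agar, including the parent. Where only rich agar supports good growth, I will try nutrient pools and then single nutrients. If a supplement restores both biomass and oil, I will record a nutritional defect.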